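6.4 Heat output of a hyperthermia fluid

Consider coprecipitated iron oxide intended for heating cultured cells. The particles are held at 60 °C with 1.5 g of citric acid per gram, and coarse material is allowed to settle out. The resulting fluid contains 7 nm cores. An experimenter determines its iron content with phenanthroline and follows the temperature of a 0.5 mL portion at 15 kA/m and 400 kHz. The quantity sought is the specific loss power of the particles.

The cores that generate heat nearly saturate in a strong field, whereas dissolved iron and ultrasmall fragments respond almost linearly. Magnetometry can therefore separate what phenanthroline lumps together. After warm citric acid treatment, the inactive forms commonly hold about half the iron, and an assay-based loss power is correspondingly too small.

A known volume of the finished fluid is sealed, frozen and measured to about 5 T. Once the diamagnetic background is removed, the linear high-field branch is projected back to zero field, yielding the spontaneous moment m₀. Then

c = m₀/(σ × aliquot volume) and SLP = P/(c × heated volume).

Here σ, the bare cores' specific magnetization, is about 50 A·m²/kg, and P is heat capacity times the warming rate, corrected for background and losses. The heated mass is expressed in grams.

The assay supplies a check through F = 0.70c/(total iron concentration), which should be close to unity for the same particles without citrate. Since F depends on preparation, it is measured for every batch. It is reported with the field conditions and σ, whose relative uncertainty passes directly into SLP.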